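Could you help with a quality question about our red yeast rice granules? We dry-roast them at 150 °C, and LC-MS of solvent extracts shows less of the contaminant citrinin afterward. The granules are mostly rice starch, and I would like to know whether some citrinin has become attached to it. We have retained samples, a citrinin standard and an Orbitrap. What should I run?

Such losses arise when citrinin degrades or binds to material that extraction leaves behind. Test binding by roasting citrinin with actual rice starch, since the customary model, methyl glucoside, can consume it without giving identifiable conjugates. Add water and heat-stable α-amylase, hold at 95 °C for 30 minutes, then run positive-mode LC-MS. The intact ester is barely visible, so calculate citrinin + sugar − H₂O − CO₂, giving protonated ions at m/z 369.154, 531.207 and possibly 693.260. These assignments are provisional, so compare with each ingredient heated and digested alone.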